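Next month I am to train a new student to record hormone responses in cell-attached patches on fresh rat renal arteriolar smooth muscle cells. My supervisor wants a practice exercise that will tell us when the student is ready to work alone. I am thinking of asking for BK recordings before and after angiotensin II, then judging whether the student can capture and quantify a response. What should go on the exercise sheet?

Judging by that exercise could make a competent student look incapable. In these cells angiotensin II alone raises calcium but produces no detectable BK response, however good the seal. The large drop, around 90%, appears when ionomycin is already holding calcium high.

My sheet will specify room temperature, saline with 1.8 mM calcium, and a pipette with about 145 mM KCl at 0 mV. The student will measure resting NPo (channel number times open probability), add 1 µM ionomycin, record the raised level, and then include 100 nM angiotensin II. The answer to hand in is 1 − NPo(both agents)/NPo(ionomycin), alongside time-matched vehicle recordings that reveal any fading.

Is that sure to work? For this hormone in these cells, I can rely on it to show inhibition at high calcium. If the student later gets flat traces with another calcium-raising hormone, it is only worth a try, with imaging to check for an extra calcium rise in ionomycin. For training, I'm choosing angiotensin II on the plateau.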